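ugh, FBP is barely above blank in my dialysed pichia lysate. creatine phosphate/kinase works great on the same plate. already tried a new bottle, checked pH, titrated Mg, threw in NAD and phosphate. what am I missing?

My best bet is the dialysis. FBP relies on the lysate's own glycolysis, and dialysis probably strips small molecules it needs, whereas creatine phosphate/kinase is self-contained. Which ones matter is unclear, and NAD plus phosphate doesn't seem to replace them. In crude Pichia lysate, FBP can beat creatine phosphate.

Make a fresh lysate, dialyse half and leave the rest just clarified, with no G-25 either. Test both energy sources at 20 mM in both halves, rechecking magnesium. Leave NAD out of the crude reactions, where it can lower yield.

If FBP still fails, or you need dialysed lysate, I'd test these on one plate:

1. NADH is building up. Dialysis can strip thiamine pyrophosphate (TPP) from pyruvate decarboxylase, which recycles NADH with alcohol dehydrogenase. Add 0.1 to 0.2 mM TPP, with about 0.5 mM NAD and 5 to 10 mM phosphate if dialysed. Separately, try 5 mM fresh acetaldehyde, which bypasses the decarboxylase, in sealed wells away from the others. Lactate dehydrogenase with 1 to 2 mM pyruvate bypasses both enzymes. Rescue by any of these points to recycling.

2. The lysate has too little glycolytic activity, especially if the cells grew on glycerol or methanol. Try 10 to 20 mM 3-phosphoglycerate instead of FBP, since it needs no NAD. If that works but nothing above does, suspect aldolase, GAPDH or phosphoglycerate kinase. If it also fails, suspect the lower pathway. Add 2 mM fresh DTT, as GAPDH oxidises easily, and make the next batch from mid-log glucose cultures.

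3. The FBP reaction is inhibiting translation. Add your usual FBP dose to the working creatine phosphate reaction. If the signal collapses, titrate FBP from 2 to 20 mM and check the counterion, since the trisodium salt brings a lot of sodium. Check the pH at the end of the run too, if you only measured it at the start.

If you can, measure ATP at 0, 15 and 60 minutes in reactions without mRNA. A rapid fall confirms an energy supply problem, while steady ATP with no protein points to inhibition.

If none of this moves it, I'd stay with creatine phosphate. If cost is the motive, try cutting that to half or a quarter before spending weeks on FBP.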